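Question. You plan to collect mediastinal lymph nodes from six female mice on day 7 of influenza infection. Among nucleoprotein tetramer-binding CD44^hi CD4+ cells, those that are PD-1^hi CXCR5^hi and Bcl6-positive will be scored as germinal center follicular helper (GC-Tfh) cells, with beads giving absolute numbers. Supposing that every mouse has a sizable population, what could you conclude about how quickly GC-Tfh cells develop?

Model answer. The cells are named by a marker rule that describes a mature response, but the sample comes from a young one. A rule that is exclusive at one stage can admit other populations at another, which are then counted as the intended one. Chromatin researchers meet this when they track the silencing complex HUSH by its subunit MPP8. Because MPP8 also sits on the genome without HUSH, its signal can rise where the complex is being lost.

Here the gate could likewise fill without GC-Tfh cells. Germinal centers generally begin only after day 7 in this infection, so the count risks dating these cells too early.

Before centers form, PD-1^hi CXCR5^hi cells can carry only as much Bcl6 as intermediate PD-1+ CXCR5+ cells. That is enough to score positive, but far below the level in the same gate once centers mature. I could therefore conclude only that the surface phenotype is present. Since laboratories' findings differ, I would compare days 7 and 14 using fixed gates, measuring Bcl6 mean fluorescence in naive, intermediate and high cells. I would also count germinal center B cells and image GL7+ IgD-negative areas, and use the name GC-Tfh only where centers exist and Bcl6 clearly exceeds the intermediate level.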